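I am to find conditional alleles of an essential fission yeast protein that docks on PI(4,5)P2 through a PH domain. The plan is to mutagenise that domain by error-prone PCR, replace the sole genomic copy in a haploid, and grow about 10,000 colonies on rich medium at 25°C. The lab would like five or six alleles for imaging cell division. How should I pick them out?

The usual fear is that a wild-type gene will mask recessive mutations, but I am replacing the only copy.

What needs more thought is that my means of breaking the protein also acts on everything around it. Cells respond to stress, and if the response supplies something that a weakened protein needs, a harsh condition can be easier to survive than a milder one.

Here the stress is heat, and the help could be extra lipid. In budding yeast, some mutants altered near the predicted lipid pocket of Boi1 fail at 35°C yet grow fairly well at 37°C, possibly because heat raises PI(4,5)P2. I don't know that fission yeast does the same. If it does, such colonies would look healthy on both my coolest and hottest plates, and I would throw away the very alleles I was asked for.

So an intermediate temperature goes into the primary screen, since no retest can reach a discarded colony. I can't assume that Boi1's numbers transfer, so I'll replicate each master to 25, 34 and 36°C, within this yeast's usual range, with a thermometer in each incubator. I'll keep anything that grows at 25°C and fails on either warm plate. Then I'll spot candidates beside wild type at 25, 30, 32, 34 and 36°C, repeat any reversal, and image each allele at the temperature where it grows worst.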